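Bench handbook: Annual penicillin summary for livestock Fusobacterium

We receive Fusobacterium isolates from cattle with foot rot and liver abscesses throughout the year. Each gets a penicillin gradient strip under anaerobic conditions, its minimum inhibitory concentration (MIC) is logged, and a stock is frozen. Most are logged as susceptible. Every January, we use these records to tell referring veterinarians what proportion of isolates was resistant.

1. Treat the logged rate as a probable underestimate. Strips can read penicillin too low in fastidious anaerobes, hiding perhaps half of the resistance. Evidence for individual genera is sparse, so we measure the shortfall and never apply a fixed multiplier.

2. Pull the susceptible stocks for agar dilution, taking all of them or a random draw. Add the resistant stocks for confirmation. The susceptible group is the essential one, since rechecking resistant calls can never find an overlooked isolate.

3. Pour Brucella agar containing 5% sheep blood, hemin, vitamin K and twofold penicillin dilutions on both sides of the breakpoint. The supplements support these demanding organisms.

4. Inoculate about 100,000 colony-forming units per spot, with reference strains and drug-free plates to expose a faulty run. Incubate anaerobically for 48 hours, and go longer only if growth without drug is poor.

5. Classify both sets of MICs with the same breakpoint, so that differences reflect the tests themselves. Look for at least 90% agreement within one doubling dilution and at least 90% agreement in category. Mark pairs that just straddle the breakpoint, since ordinary variation can flip them.

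6. Compute very major errors as false-susceptible results over reference-resistant isolates, scaling up sampled counts first. The target is 3% or less. Using the whole collection as the denominator would flatter the strips.

7. Send veterinarians the reference rate. After a random draw, this is p + (1 − p)q, with p the confirmed strip-resistant proportion and q the proportion of retested susceptible stocks found resistant. The second term restores what the strips overlooked.

8. If reference testing cannot be arranged, use nitrocefin to look for beta-lactamase, although a negative does not establish susceptibility. Label the count, percentage and confidence interval as unconfirmed strip results, and warn that resistance could be considerably more frequent, because the interval makes no allowance for low readings.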